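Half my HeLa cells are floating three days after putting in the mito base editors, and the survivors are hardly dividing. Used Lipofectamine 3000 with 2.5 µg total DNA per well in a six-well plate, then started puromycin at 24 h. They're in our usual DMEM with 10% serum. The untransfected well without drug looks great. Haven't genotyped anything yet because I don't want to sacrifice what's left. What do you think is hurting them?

My best bet is the puromycin, hitting cells still stressed from transfection. It kills most untransfected HeLa within two or three days, so losing half may simply mean selection is working. The stalled survivors suggest some additional stress, but your healthy well had neither drug nor lipid, so it can't separate the causes.

Today, change to drug-free, high-glucose DMEM with 10% serum, 1 mM pyruvate and 50 µg/mL uridine, and don't split until they fill in. Spin down the floaters and keep them for PCR. They can reveal editing without costing you live cells, although a negative means little because many were untransfected.

These are the causes I'd consider, in order:

- Selection may be too harsh or too long. Confirm that the plasmids carry puromycin resistance, then use the lowest dose that kills untransfected cells in three days, usually 1 to 2 µg/mL. Apply it for only about 48 hours, as transient resistance fades, and start at 48 hours if the cells look stressed.

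- The transfection itself may be toxic. Your 2.5 µg is standard, but HeLa often do better with 1 to 1.5 µg of endotoxin-free DNA and 3.75 µL of lipid. Transfect at 70 to 80% confluence and change the medium after six hours.

- The editors may be contributing through overexpression or loss of respiration. Day three is early for a respiratory defect, but it could matter later, so keep the supplements in and lower the DNA dose if needed.

To tell these apart, set up untransfected, GFP-transfected and editor-transfected wells, each with and without puromycin, using a GFP plasmid with the same resistance. Death only with drug points to selection, death in both transfections without drug points to delivery, and death only with editors points to the constructs.

The survivors should pick up within a week, and you can genotype a tenth at the first split. If they don't, repeat with less DNA and sort on a fluorescent marker instead.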